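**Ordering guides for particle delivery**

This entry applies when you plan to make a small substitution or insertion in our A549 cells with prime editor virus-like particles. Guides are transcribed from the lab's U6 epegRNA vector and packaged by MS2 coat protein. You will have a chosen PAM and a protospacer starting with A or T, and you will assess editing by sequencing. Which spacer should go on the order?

Use the native 20-nucleotide spacer with no G in front.

1. Remove any G added by software or overhangs, because a mismatched extra G costs about three- to fivefold in editing at some targets.
2. Also order the extended spacer and a 20-mer with G substituted at position one, because the penalty varies and has been sized at very few sites.
3. Compare parallel preparations at equal, nonsaturating volumes in replicate, because saturation hides differences.
4. Adopt the better 20-mer, unless the extended guide leads by more than the replicate scatter.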